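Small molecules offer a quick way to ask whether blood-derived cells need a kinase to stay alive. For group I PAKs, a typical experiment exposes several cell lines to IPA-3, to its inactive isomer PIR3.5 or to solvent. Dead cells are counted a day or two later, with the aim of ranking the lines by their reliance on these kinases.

PIR3.5 cannot be assumed to represent background, because limited evidence shows it can greatly exceed IPA-3 in toxicity in particular lines. Validate it in every line by comparing both compounds at 5, 10 and 20 μM with solvent under the final assay conditions. Substantial control toxicity leaves IPA-3's mechanism undecided. Report it unsubtracted, and use an unrelated inhibitor and genetic depletion.

Uptake also varies with line and crowding. Before ranking, standardize density and estimate relative exposure as the one-hour gain in mean cytometer fluorescence of unstained cells (405 nm excitation, 450 nm emission) divided by diameter cubed.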